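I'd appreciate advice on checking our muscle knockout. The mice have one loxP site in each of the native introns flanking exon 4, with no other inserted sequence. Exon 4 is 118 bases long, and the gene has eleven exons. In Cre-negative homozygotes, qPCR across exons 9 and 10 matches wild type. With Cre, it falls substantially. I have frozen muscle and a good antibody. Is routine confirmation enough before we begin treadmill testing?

Yes, go ahead with the usual checks. Extra work is needed when an artificial intron is placed inside an internal exon. Its donor can reach the following exon and cut out the remainder of the host exon, even without Cre, while distant qPCR looks fine. That behavior varies among alleles and its frequency is unknown, so such lines need a frameshifting site and their own junction measurement. Your loxP sites sit in existing introns and you have added no splice donor, so that concern does not apply.

First, confirm excision by genomic PCR across both loxP sites. Next, amplify cDNA from exon 3 to exon 5 and sequence it. The recombined product should be 118 bases shorter, which shifts the frame. Report your existing qPCR as 100 × 2^(−ΔΔCt) percent of wild type, then blot all three genotypes.

Expect some leftover RNA, because decay is incomplete and muscle contains cells that do not express your Cre. If protein is normal without Cre and depleted with it, start testing with Cre-negative littermates as controls.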